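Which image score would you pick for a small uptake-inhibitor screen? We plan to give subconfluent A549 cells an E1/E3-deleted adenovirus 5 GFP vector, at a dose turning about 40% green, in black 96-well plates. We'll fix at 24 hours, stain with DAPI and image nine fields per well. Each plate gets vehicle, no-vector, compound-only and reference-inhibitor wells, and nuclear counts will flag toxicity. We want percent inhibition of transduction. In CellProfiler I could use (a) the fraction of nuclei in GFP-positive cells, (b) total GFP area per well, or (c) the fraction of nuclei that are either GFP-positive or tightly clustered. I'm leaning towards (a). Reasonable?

An E1/E3-deleted vector needs E1 supplied by the host to replicate, and A549 cells don't supply it. At 24 hours I am therefore looking at a single round of delivery, with each cell either expressing detectable GFP or not. At about 40% green, the assay is well short of saturation, so reduced entry should give a clear fall in the number of positive cells.

That matters for (c). Counting clustered nuclei might make sense if a replicating virus were making cells round up and clump, leaving infected cells that the reporter missed. I have no reason to expect that with this vector at a modest dose. Clusters here would mostly reflect recent divisions, uneven seeding or compound effects, so including them would add untransduced cells to the numerator and dilute real inhibition.

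Total GFP area has a different weakness, since it depends on how many cells are present and how far they spread. A compound that slowed growth or shrank cells would look like an inhibitor. Score (a) divides by cell number and is much less sensitive to shape. It does require assigning GFP to individual nuclei, but subconfluent A549 cells should segment well, and ordinary GFP enters the nucleus, so precise cell outlines are hardly needed. Nine fields should also give ample cells for estimating a fraction.

Could the compounds still mislead me? Fluorescent ones could create false green cells, but the compound-only wells will expose them. Toxic ones could selectively remove transduced cells, but substantial loss will show in the nuclear counts. A compound could also suppress GFP expression after entry. That limits what a hit says about uptake, but it affects all three scores, and such a compound still inhibits transduction, which is the stated endpoint.

I would use (a) as planned. Set the GFP threshold from each plate's no-vector wells, and report percent inhibition as 100 times one minus the ratio of the treated positive fraction to that plate's vehicle fraction. The design needs nothing added.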